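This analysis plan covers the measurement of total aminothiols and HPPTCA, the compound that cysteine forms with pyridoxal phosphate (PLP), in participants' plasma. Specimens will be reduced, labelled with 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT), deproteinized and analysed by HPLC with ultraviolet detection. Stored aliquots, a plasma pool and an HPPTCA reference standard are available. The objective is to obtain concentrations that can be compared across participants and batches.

Hold every sample and calibrator at room temperature for five hours after adding acid. HPPTCA is labelled during this interval by unconsumed CMQT, apparently as acid opens its ring. The response then remains constant for 48 hours or more. Hurrying to protect the unstable parent compound yields little or no HPPTCA peak, although cysteine reads almost the same either way.

1. Establish the plateau before analysing specimens, using hourly injections of one preparation and a final injection the day after. The timings derive from one laboratory, and temperature was not optimized. Repeat the check whenever temperature, acidity or reagent excess changes.
2. Fortify pooled plasma with 1–100 µM HPPTCA for calibration. Protect the stock from light at 4 °C and discard it after four hours.
3. Incubate 50 µL plasma for 15 minutes with 50 µL phosphate (0.2 M, pH 7.4) and 5 µL tris(2-carboxyethyl)phosphine (0.25 M).
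4. Introduce 10 µL CMQT (0.1 M) and incubate for five minutes.
5. Add 10 µL perchloric acid (3 M), record the time and begin the five-hour hold. Cooling, neutralization and CMQT removal are not permitted during it.
6. Centrifuge for ten minutes (12,000 × g, 4 °C) and queue the supernatants at ambient temperature.
7. Elute from C18 with trichloroacetic acid (0.1 M, pH 1.7) and 11–40% acetonitrile over eight minutes, monitoring 355 nm. HPPTCA emerges earlier than the aminothiols.
8. Quantify by peak height, removing the pool's endogenous contribution from the calibrators. Report percentage recovery as 100 × (spiked result − unspiked result) / added concentration.
9. Verify identity. Cysteine, cystine and PLP alone must give no matching peak, and sodium hydroxide pretreatment of plasma ultrafiltrate should abolish the peak while increasing cysteine.

Interpret absolute values cautiously. Reported levels of roughly 20–65 µM exceed plasma PLP about a thousandfold and await independent confirmation.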